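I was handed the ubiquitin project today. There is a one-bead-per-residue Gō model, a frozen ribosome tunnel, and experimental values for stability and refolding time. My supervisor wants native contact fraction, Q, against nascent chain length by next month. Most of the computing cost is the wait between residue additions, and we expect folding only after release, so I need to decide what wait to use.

I should use the shortest wait whose Q profile survives a tenfold slowdown. My instinct was that rushing could only lose contacts, which would hardly matter for a late folder. But the wait also lets the chain travel down the tunnel. If I feed residues in too quickly, they may heap up and give me contacts that I caused myself.

I will tune the contact energy to the measured folding free energy first, as excess stability can leave chains stuck inside. My initial wait will be the real time per residue multiplied by the ratio of simulated to experimental refolding time. I will also clock escape after release and be wary if my wait is much shorter.

Most of my budget goes to the comparison: 40 independent trajectories at that wait, 40 at ten times it, and mean Q with standard errors at every length. Higher Q in the quicker set means slowing down and comparing again.

The heaping idea rests on little evidence. If I see an excess, I will check whether it vanishes with the ribosome deleted.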